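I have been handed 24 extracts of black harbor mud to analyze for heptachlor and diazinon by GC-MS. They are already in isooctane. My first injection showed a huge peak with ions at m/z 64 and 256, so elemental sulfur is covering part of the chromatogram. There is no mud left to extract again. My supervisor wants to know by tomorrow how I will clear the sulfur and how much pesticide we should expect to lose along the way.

My first thought is to avoid copper, since EPA Method 3660B says it can degrade both targets. But that warning concerns fine powder. With coarse, well-rinsed granules, I should expect to keep roughly 85–90% in solvent, even overnight in the fridge. Tetrabutylammonium sulfite would mean more work without being gentler overall.

I will use high-purity 10–40 mesh granules, activated with concentrated hydrochloric acid and rinsed three times each with ultrapure water, methanol and dichloromethane, in that order. I will add half-teaspoon portions until fresh copper stays bright, refrigerate overnight, and top up if more has darkened. Lower surface area probably explains the mildness, but rinsing and cold may contribute, so I will skip nothing.

My estimate rests on limited evidence in clean solvent, and these extracts are irreplaceable. I will first treat three small spiked aliquots and compare them with untreated ones, adding internal standard after cleanup and subtracting native pesticide. If recovery holds and the sulfur peak goes, I will treat the rest. My provisional answer is a loss of a tenth or slightly more.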